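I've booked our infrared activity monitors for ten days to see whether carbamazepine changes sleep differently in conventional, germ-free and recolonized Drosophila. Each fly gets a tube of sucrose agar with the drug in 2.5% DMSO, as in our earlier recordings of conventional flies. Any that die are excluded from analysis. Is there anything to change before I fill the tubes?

Yes, use 0.25% DMSO throughout, adding 25 µL of 400× stock per 10 mL, and record conventional flies again. At 2.5%, the solvent itself can kill germ-free adults, leaving you sleep records from unrepresentative survivors. Solvent-free tubes cannot restore the missing records.

The lower level is supported by only one strain, so first check ten-day germ-free survival on your agar. Then give all three groups vehicle and solvent-free tubes, because recolonization does not guarantee tolerance. If vehicle survival lags, go lower and repeat. Otherwise, compare sleep against each group's own vehicle.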